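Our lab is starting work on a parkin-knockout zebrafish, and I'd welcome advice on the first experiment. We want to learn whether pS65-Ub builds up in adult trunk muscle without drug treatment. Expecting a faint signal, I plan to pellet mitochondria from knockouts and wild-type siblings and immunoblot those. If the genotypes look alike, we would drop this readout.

Matching pellets would be too little reason to drop it. In untreated flies lacking parkin, whole lysate shows a strong accumulation that crude mitochondrial fractions miss, conceivably through loss of the damaged organelles during the spins. Whether your fish share the problem is something to check at the outset.

Mince muscle from each genotype on ice and divide each pool in two. Take one portion through your mitochondrial protocol. Homogenise the other directly in cold RIPA containing protease and phosphatase inhibitors. As a starting point, borrow the fly conditions: three 10-second bursts with ceramic beads, cooling in between, then 10 minutes on ice and successive clearing spins of 5 and 10 minutes at 21,000 × g.

Run 30 µg of every sample on a single membrane, imaged at a single exposure. Include pink1-null muscle, if available, to verify the signal. Then compare knockout with sibling within each preparation. An excess that appears only in lysate rules out your pellets for this measurement.

Keep the readout until you have seen that blot, and let the lysate lanes decide.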